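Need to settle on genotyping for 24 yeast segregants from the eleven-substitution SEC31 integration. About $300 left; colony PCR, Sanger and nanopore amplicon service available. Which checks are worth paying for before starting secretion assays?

Pay for nanopore sequencing of the whole SEC31 locus in your best four to six segregants, ideally from two or more independent transformants. It checks all eleven substitutions and catches stray mutations, typically for $15 to $30 each. An allele integrated alongside a wild-type copy can lose substitutions despite correct markers and junctions.

First narrow the 24 by marker segregation, mating type and colony PCR across both junctions. Then amplify from genomic DNA with a proofreading polymerase and primers outside the homology arms. A single band of the expected size and unmixed reads argue against a tandem integration or retained wild-type allele at the locus. If sites are missing, try another transformant, since siblings will probably share the loss.

Include one wild-type sister as your assay control, and save Sanger for ambiguous calls, especially in homopolymers. That should leave around $100 for repeats. Freeze the verified strains and assay two or three with matching mating type and auxotrophies.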